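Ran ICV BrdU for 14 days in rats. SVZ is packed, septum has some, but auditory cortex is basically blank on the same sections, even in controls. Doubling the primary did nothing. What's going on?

Most likely, too little BrdU reached the auditory cortex. Ventricular BrdU falls off steeply with distance as it is taken up and cleared, which fits a packed SVZ, some septal labeling and blank lateral cortex. More antibody cannot detect label that was never incorporated. Adult cortex makes few if any neurons, but 14 days of adequate exposure should label scattered oligodendrocyte precursors.

I'd consider the causes in this order:

1. Delivery is insufficient. Stain spare sections for Ki67, ideally with Olig2 or PDGFR alpha. Dividing cortical cells without BrdU point to exposure, especially if BrdU fades with distance from the ventricle and is stronger on the cannula side. The fix is systemic dosing.
2. Detection is missing weakly labeled nuclei. The SVZ receives so much BrdU that it can look excellent despite poor denaturation. Try fresh 2 N HCl for 30 minutes at 37°C, then 0.1 M borate at pH 8.5 for 10 minutes, alongside cortex from a systemically dosed rat if available. Set the exposure on cortex, even if the SVZ saturates.
3. The cells are sparse and you are sampling too little. If Ki67 cells are also rare, scan the whole region in every sixth section before calling it zero. Check that the counterstain is even, since weak or patchy nuclei would suggest poor fixation or excess acid.

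For the next run, pilot two or three rats with 50 mg/kg intraperitoneally once daily for 14 days. Dissolve it at 10 mg/ml in warm saline, and keep a piece of small intestine as a positive control. Drinking water at 0.8 to 1 mg/ml in dark bottles is a good alternative if handling stress matters, although intake varies. If you want new neurons, wait three to four weeks after labeling and confirm NeuN overlap in confocal stacks, since satellite glia easily mimic double labeling.

Your existing brains remain useful for periventricular counts and cortical Ki67, but don't report the blank cortex as absent proliferation.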